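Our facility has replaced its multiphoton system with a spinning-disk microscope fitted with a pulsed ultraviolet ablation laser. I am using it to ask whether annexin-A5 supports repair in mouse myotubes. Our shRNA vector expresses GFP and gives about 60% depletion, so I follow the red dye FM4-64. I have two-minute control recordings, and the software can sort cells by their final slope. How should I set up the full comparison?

Add a return visit to every cell, and make that your primary readout. Changing the laser and dye does not remove the ambiguity of an incomplete knockdown. Something like half the recordings may be intermediate, and the software will sort them regardless.

Apply the vector around eight hours into differentiation, since earlier annexin depletion can prevent fusion. Use dishes with an etched grid. In 2 mM calcium, tune the ultraviolet pulse to make a wound of about one square micrometer that most controls survive. Save a numbered picture and grid code before firing, record the dye, and image that square an hour later.

Report the fraction of all wounded myotubes that have gone, aiming for about 100 each for knockdown and scrambled shRNA over five independent experiments. Show the dye results too, keeping an undetermined class.

The approach has a mixed record elsewhere, so pilot it on this instrument. Confirm absence in transmitted light, because a ruptured cell can lose GFP while still attached. If unwounded cells also detach, or viability staining reveals attached dead cells, loss is an unsuitable measure.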